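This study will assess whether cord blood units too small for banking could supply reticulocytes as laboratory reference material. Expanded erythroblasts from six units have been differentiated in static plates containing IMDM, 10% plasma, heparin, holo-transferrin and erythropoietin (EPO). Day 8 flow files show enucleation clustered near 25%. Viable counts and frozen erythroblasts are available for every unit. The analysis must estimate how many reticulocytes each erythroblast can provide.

The estimate will rest on a comparison of basal media. Agreement among units cannot reveal a limitation that all the cultures share. IMDM differs from blood in salts and nutrients, even with plasma added, and can give about half the day 8 enucleation achievable in human plasma-like medium (HPLM), along with fewer cells.

1. We will divide erythroblasts from at least three donors between IMDM and HPLM at equal density, with identical feeding.
2. Both arms will receive 3 U/mL EPO, 500 µg/mL holo-transferrin and 2% human serum, without insulin or heparin. Serum will not be reduced further, because enucleation would decline.
3. Medium will be renewed on days 3 and 6. EPO is needed for only the first three days, whereas serum and transferrin must remain through day 6.
4. On days 6 and 8, we will count viable cells, leaving out free nuclei below about 7 µm. The CD235a-positive, DRAQ5-negative fraction will define enucleation, with cytospins for confirmation.
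5. The primary outcome will be viable cell count × enucleated fraction ÷ cells seeded, compared within each donor. This yield will determine the medium and harvest day, probably around day 8. Percentage alone is insufficient because it ignores cell gain and loss.
6. If serum-free material is required, we will replace serum with 10 µg/mL low-density lipoprotein to supply cholesterol, allowing for similar or slightly lower yields.

Every estimate will name its medium and day. Should the comparison prove impossible, the report will identify IMDM as a likely constraint on the existing values.

HPLM supports cord blood erythroblasts, but its advantage over IMDM rests on limited evidence from adult cells, so our paired cultures must establish the gain here. Longer IMDM protocols can also reach high enucleation. Deformability and oxygen binding remain untested and will need separate validation if the reference material depends on them.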